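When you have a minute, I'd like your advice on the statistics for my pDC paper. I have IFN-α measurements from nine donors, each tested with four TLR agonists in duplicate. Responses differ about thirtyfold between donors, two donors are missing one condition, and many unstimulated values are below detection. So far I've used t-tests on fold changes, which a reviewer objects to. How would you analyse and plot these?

I'd analyse log10 concentrations with a mixed model, with agonist as a fixed effect and donor as a random intercept. Average the duplicates first, so n is nine. This handles the donor spread and keeps both incomplete donors. Report geometric mean ratios between agonists, with 95% confidence intervals and Tukey adjustment.

Drop the fold changes, since dividing by undetectable baselines gives arbitrary numbers. Leave unstimulated samples out of the model and report how many were detectable. If you need tests against baseline, use Holm-corrected sign tests. If many stimulated values are also undetectable, use a censored mixed model.

Plot each donor's points on a log axis, joined by faint lines, with geometric means overlaid. Mark the detection limit and show undetectable values there as open symbols.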